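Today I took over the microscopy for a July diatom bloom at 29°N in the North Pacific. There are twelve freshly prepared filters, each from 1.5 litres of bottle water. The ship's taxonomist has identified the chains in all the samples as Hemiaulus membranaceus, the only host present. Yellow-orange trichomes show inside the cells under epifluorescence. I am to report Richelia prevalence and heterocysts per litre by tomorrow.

A summer Hemiaulus bloom at this latitude makes me stop and check the species. Filter counts can fail in H. hauckii, whose Richelia may fluoresce only red and disappear against the chloroplasts and the interference from the membrane. For that host I would need living cells, gently crushed on glass, to find out what they contained.

These chains are all H. membranaceus, though. Its Richelia appears orange on filters, which is just what I am seeing, so the ordinary direct count suits these samples.

I'll scan each filter, recording hosts examined, hosts containing an orange trichome, and heterocysts. Prevalence is the number of occupied hosts divided by the number examined. For a whole filter, heterocysts per litre is the heterocyst count divided by 1.5. Where the chains are too numerous, I'll count random fields and scale up to the full filtration area before dividing by volume. I'll spread the effort over many chains, since neighbouring cells are not independent. The filters in hand are all I need for tomorrow's table.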